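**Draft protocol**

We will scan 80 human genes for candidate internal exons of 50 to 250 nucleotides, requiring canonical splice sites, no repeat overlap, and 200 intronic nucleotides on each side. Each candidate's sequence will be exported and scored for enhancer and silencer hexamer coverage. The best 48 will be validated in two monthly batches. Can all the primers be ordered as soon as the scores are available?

**Comments**

The order commits both months to a ranking in which each item has been separated from its context before measurement. Once that happens, nobody can tell an exceptional item from a typical piece of an exceptional region.

A few genes with enhancer-rich, silencer-poor introns could therefore fill your batches with pseudo-exons, displacing real exons elsewhere. Real exons usually contrast with neighbouring sequence, most usefully in silencers, so score that before buying primers.

1. Export each sense-strand candidate without its first and last 3 nucleotides.
2. Also export 100 intronic nucleotides per side, skipping the 20 before the exon and the 6 after.
3. Scan each segment separately with each list, counting covered positions once, to obtain exon coverage De and pooled flank coverage Di.
4. Calculate (De − Di) / max(De, Di), assigning zero when both are zero.
5. Cross-validate cutoffs on known exons and pseudo-exons, starting near +0.14 for enhancers and −0.22 for silencers.
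6. Order primers for the 48 with the most convincing positive enhancer and negative silencer contrasts.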